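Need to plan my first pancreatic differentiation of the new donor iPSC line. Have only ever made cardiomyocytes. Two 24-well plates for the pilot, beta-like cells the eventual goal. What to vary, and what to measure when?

Use one published protocol, such as Hogrebe and colleagues' 2021 planar method in Nature Protocols, and take the pilot only to pancreatic progenitors, about two weeks. Vary seeding density and first-day CHIR, since both are line-dependent, much as in cardiac differentiation.

Try three densities (0.7, 1 and 1.3 times the protocol's) against two CHIR doses (2 and 3 µM), keeping activin A at 100 ng/mL. That gives six conditions with four wells each per plate. Use one plate for early checks and the other for progenitors.

1. Before starting, confirm a normal karyotype and negative mycoplasma test, and aim for over 90% OCT4-positive cells.
2. At the end of endoderm, around day 4, run flow for CXCR4/CD117 or SOX17/FOXA2 on two wells per condition. Aim for at least 85%, and drop conditions below 70%.
3. Around day 8, stain the other two for PDX1, looking for roughly 70% or more.
4. At the end of stage 4, count cells and run PDX1/NKX6.1 flow on two wells of the second plate. At least 40% double-positive is a good start. Use the remainder for imaging and RNA.

Expect considerable death during endoderm, and feed gently because the sheets peel. If every condition fails there, revisit starting confluence and activin quality. Otherwise, repeat the best two and carry them through to C-peptide/NKX6.1 staining.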